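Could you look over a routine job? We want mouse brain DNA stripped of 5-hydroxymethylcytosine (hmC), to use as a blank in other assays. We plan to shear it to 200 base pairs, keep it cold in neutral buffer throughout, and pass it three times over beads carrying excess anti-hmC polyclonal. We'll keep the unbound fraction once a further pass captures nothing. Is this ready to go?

Your removal step and your proof of removal use the same means of recognition. Whatever variety of the target escapes the first will also escape the second, and be declared absent. Genome analysts meet this when the introns of a duplicated gene diverge too far for short reads to align, and the copy is reported as having no introns.

Your DNA remains double-stranded, so its varieties are hmC facing plain C, methylcytosine (mC) or another hmC. Your blank would probably retain the first of these.

The reason is that anti-hmC binding can depend strongly on the opposite cytosine. A polyclonal can take hmC/mC and hmC/hmC but barely touch hmC/C, even in excess, and its rejection of mC/mC gives no warning. This is unexplained, and known only for one antibody on short probes, so compare matched hmC/C and hmC/mC duplexes by gel shift with your lot.

If a single-stranded blank will do, denature fully before the beads, run an IgG control, and measure residual hmC by mass spectrometry. If you need duplexes, amplify the DNA with ordinary nucleotides instead, accepting that you lose methylation too.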